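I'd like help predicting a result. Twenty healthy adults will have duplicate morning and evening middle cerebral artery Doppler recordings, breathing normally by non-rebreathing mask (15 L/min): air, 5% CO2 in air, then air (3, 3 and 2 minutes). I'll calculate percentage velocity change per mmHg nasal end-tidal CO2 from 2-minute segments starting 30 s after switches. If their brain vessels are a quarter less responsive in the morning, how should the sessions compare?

Let's start with the size of the signal. Breathing 5% CO2 should raise end-tidal CO2 by roughly 8 to 10 mmHg. At a typical reactivity of about 4% per mmHg, we get a velocity rise of 32 to 40% in the evening, against 24 to 30% with vessels a quarter less responsive.

Does the gas run out? We supply 15 L/min against resting ventilation of roughly 7, but CO2 may push ventilation to 15 to 20 L/min by the third minute. A one-litre reservoir could then empty in strong responders, who would draw in room air. That weakens the stimulus, but we divide by the measured CO2 rise. If it reaches only 6 mmHg, we get velocity rises of 24% and 18%, and the ratio survives, provided the nasal trace keeps clear expiratory plateaus.

Next we set the window against the response time. CO2 and velocity settle over tens of seconds, so averaging from 30 to 150 seconds includes some of the climb. They largely climb together, and the remaining vascular lag might cost us roughly 5 to 20% of the estimate. A similar proportional loss in both sessions cancels.

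Could whole-body responses interfere? Altered breathing is already reflected in end-tidal CO2, while heart rate matters mainly through blood pressure. Pressure typically rises a few mmHg, adding perhaps a few percentage points to velocity in both sessions. To erase our gap of 8 to 10 points, we would need roughly 10 mmHg or more of extra pressure rise in the morning alone, which is unlikely.

So we should see morning reactivity at about three quarters of the evening value, roughly 3 versus 4% per mmHg. Both may read slightly below their steady-state values, but the morning reduction should remain near 25%.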